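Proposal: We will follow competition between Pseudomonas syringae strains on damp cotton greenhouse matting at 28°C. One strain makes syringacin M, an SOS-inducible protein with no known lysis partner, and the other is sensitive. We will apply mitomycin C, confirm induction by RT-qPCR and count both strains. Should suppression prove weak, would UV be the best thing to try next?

Review: Both treatments address supply, although the protein must also cross a boundary. When that crossing fails, making more achieves little. One fluorescent NADPH sensor is expressed and correctly addressed, yet fails to accumulate in mitochondria unless its linker is shortened, for unknown reasons.

Your protein's journey is outward, and it probably stalls in the producer. A second failure with UV could wrongly persuade you that it is inactive on cotton.

On paper discs, neither inducer gives suppression, whereas drying releases the bacteriocin and suppression follows regrowth. Matting is untested, so pilot that. Grow mixtures for 16 hours, dry at 33% humidity for 4 hours, and regrow unrinsed on fresh medium until hour 48. Include deletion-mutant and undried controls, and adjust the drying time until viable producers fall about 100-fold.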